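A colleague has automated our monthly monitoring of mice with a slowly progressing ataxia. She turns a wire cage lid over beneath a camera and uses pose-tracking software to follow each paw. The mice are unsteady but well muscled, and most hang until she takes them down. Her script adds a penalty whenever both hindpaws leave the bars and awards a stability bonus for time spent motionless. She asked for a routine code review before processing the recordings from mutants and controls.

The tracking can stay, but both scoring rules probably point the wrong way. On a cage lid, as on a grid, a well-coordinated mouse travels around and sometimes hangs from its front paws alone. An ataxic mouse with adequate strength tends to keep its back feet on the bars and halt. The script would give that animal the better mark.

The essential change is to remove the penalty whenever the front paws keep hold and the mouse stays up. Export those events as a separate count, tentatively favourable. Reserve error flags for missed bars and lost grips that lead directly to falling.

Next, replace the bonus with the number and summed duration of halts, both read as unfavourable. Many last only two or three seconds, so try a one-second detection threshold and lock it after checking coded clips by eye. Divide by hanging time wherever trials differ in length.

This reading has only narrow support, and tracking cannot show that a release was deliberate. Correlate each output with beam missteps within genotype, and repeat that check as the mice age. Once wasting develops, dangling may reflect weakness.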